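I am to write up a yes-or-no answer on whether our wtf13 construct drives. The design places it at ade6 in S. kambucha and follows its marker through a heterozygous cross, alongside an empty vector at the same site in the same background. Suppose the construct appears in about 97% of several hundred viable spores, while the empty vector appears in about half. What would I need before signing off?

My first thought is whether anything in the parents could mislead me. I know that some L972-derived S. pombe stocks carry wtf18-2, an antidote-only allele that shelters spores from wtf13. When both parents have it, a strong driver segregates about evenly. That is the reason for sequencing close paralogs ahead of a drive test and for distrusting a negative result.

But that error runs in one direction. An extra antidote saves spores that would otherwise die, which pulls transmission toward one half. It cannot produce the near-total transmission I would be looking at. Even if some suppressor were present, the construct would be driving in spite of it.

The other thing to rule out is a bias caused by the marker or the insertion site, and the evenly segregating empty vector takes care of that. Since I am only asked whether the construct drives, no paralog sequence could change my answer. I will report both sets of counts and conclude that it drives in this background, without ordering any extra sequencing.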